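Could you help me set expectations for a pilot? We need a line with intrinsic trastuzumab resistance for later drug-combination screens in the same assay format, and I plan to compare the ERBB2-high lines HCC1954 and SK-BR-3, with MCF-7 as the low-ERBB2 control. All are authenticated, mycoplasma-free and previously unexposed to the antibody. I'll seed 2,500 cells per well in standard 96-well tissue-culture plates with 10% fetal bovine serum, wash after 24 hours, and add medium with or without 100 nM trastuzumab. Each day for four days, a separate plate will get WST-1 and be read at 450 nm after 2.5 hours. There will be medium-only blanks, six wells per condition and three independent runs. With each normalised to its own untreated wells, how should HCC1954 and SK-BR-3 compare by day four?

HCC1954 should be clearly less inhibited than SK-BR-3. As rough estimates for day four, expect HCC1954 at 85–100% of its untreated signal, SK-BR-3 at 55–75%, and MCF-7 near 100%. That would make HCC1954 a suitable resistant line for your screens.

Both ERBB2-high lines bind the antibody, and 100 nM (about 15 µg/mL) is essentially saturating. In SK-BR-3, this dampens PI3K–AKT signalling and slows passage through G1. HCC1954 carries an activating PIK3CA H1047R mutation, which helps sustain that pathway despite treatment. Without immune effector cells, trastuzumab is mainly cytostatic, so the SK-BR-3 response will be partial, barely visible on day one and clearest on days three and four.

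Could untreated wells become so crowded that a plateau in WST-1 signal mimics resistance? Starting from 2,500 cells, with doubling times of roughly one and a half to two days, you would reach about 15,000–25,000 per well. The cultures should therefore be growing for most or all of the assay, leaving enough room for real inhibition to show in your daily readings.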